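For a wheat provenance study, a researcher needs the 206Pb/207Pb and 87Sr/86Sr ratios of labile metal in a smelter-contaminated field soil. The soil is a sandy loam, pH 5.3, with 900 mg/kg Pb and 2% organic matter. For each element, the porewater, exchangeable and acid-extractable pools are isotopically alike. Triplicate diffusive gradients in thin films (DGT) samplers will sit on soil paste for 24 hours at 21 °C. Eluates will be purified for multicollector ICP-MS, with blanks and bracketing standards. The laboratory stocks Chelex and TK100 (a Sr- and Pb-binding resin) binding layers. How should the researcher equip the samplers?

Start with what each layer must collect. The goal is two isotope ratios, so the sampler needs to deliver enough of each element, above blank and without uncorrectable bias. Chelex is an iminodiacetate resin that holds lead strongly but strontium weakly, especially at pH 5.3 with calcium competing. TK100 combines a crown ether with an acidic extractant and takes up both elements at this pH, making it the natural candidate.

Next, consider whether the contamination could crowd strontium out, since the crown ether prefers lead. A standard sampler clears roughly 15 to 25 mL of solution in a day. Even assuming a generous 1 mg/L of dissolved lead, that delivers only about 0.1 micromole, because most of the 900 mg/kg stays on the solids. Calcium is far more plentiful and could load the extractant, pushing strontium uptake below the ideal rate. That would compromise a calculated concentration, but a ratio needs only sufficient mass. Porewater strontium of a few tens of micrograms per litre would supply hundreds of nanograms, leaving room for incomplete uptake.

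Then ask whether imperfect collection could change the ratios. Diffusion and binding can fractionate isotopes slightly, but internal normalisation to 88Sr/86Sr removes the mass-dependent effect for strontium. For lead, the shift between masses 206 and 207 is negligible beside ordinary differences between sources. Rubidium and calcium carried over from the resin are dealt with by the planned purification, and any reagent contribution will show in the blanks.

Last, a resin that depletes porewater draws on the solid phase, so different binding layers might sample different reservoirs. In a smelter soil that could be serious, but here the porewater, exchangeable and acid-extractable pools are isotopically alike. A separate Chelex sampler would return the same lead ratio.

The researcher should fit each of the triplicate samplers with a single TK100 binding layer behind the usual diffusive gel and filter, and measure both ratios from it. This is very likely to work as planned.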